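Switch on the voltage across a liquid crystal, and a Raman microscope's focus shifts although the stage hasn't moved. The field turns the molecules, as intended, but also changes the refractive index, exaggerating differences in turning between depths. Any intervention that alters how a signal is produced can masquerade as the effect being sought.

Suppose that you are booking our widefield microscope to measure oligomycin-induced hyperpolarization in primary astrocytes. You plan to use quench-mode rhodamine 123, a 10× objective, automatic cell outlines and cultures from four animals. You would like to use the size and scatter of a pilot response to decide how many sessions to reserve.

Like the voltage, your drug may change the light collected by a second route. Cell outlines mostly capture mitochondrial fluorescence, which quenching is supposed to hold steady. In insulinoma cells, oligomycin can dim it, reproducibly imitating hyperpolarization. In astrocytes this is only a suspicion, but if it holds, your pilot will overstate the effect, and replicates will merely make the error more precise.

A reference band rescues the Raman measurement, whereas normalization won't rescue yours. Book one session on the 60×, NA 1.4 objective first. High-pass filter the images to follow mitochondrial brightness, and project their maximum over time to locate nuclear areas that mitochondria never cross. Measure those areas unfiltered, after background subtraction, and check that 1 µM FCCP raises the signal. Then calculate your replicates from the nuclear response and its variation between animals.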